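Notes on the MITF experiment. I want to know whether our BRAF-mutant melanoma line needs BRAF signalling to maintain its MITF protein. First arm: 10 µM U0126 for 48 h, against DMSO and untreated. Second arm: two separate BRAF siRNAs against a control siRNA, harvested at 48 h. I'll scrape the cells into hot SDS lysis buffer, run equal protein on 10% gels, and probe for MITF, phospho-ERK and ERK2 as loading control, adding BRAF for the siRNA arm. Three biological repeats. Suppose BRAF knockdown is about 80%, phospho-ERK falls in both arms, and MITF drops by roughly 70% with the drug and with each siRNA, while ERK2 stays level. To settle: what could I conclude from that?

From the cell's side, U0126 shuts down ERK signalling within minutes, whereas the siRNAs drain BRAF over a day or two. By harvest, the cell has had time to turn over its MITF and probably to slow its cycle. The fall could therefore be partly an indirect consequence of arrest, which limits claims about mechanism but still represents dependence. Widespread death would matter more, but a 70% loss at equal protein loading with level ERK2 is hard to attribute to that if the monolayers look healthy.

MITF is short-lived, so could it disappear during harvest? The cells experience only a brief rinse before hot SDS denatures proteases and phosphatases and solubilises nuclear proteins, leaving no pellet fraction in which MITF could hide. An artefact would need to remove most MITF selectively from all three treated groups within that short interval, which is very unlikely.

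Losing ERK phosphorylation also moves MITF into its faster-migrating form. This could resemble loss if you measured only the upper band, so quantify the whole doublet, after which the shift cannot explain the drop.

You could conclude that this line needs BRAF signalling, most likely through MEK and ERK, to maintain its normal MITF protein level over 48 hours. Two independent siRNAs agreeing with a MEK inhibitor make off-target explanations unlikely. The result does not distinguish reduced synthesis from faster degradation, and the remaining 30% need not be BRAF-independent, since knockdown is incomplete.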